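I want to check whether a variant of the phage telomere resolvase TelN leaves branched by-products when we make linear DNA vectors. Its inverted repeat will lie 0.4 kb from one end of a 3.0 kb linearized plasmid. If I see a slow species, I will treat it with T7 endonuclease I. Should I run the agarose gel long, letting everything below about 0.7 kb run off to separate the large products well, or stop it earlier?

Stop early enough to keep 0.4 kb on the gel. You need to see single arms at 0.4 and 2.6 kb as well as two-arm products at 0.8, 3.0 and 5.2 kb. With hyperactive mutants of another telomere resolvase, TelA, junctions at inverted repeats can be cut mainly into single arms. That is only a risk for TelN, but the long run would lose one of the bands needed to check it.

Gel-purify the slow species away from the 3.0 kb substrate, then try 3 units of nuclease at 30 °C for 2 to 10 minutes. On the native gel, include an undigested portion and nuclease-treated linear substrate. Test whether your variant still performs normal telomere resolution, which also gives 0.4 and 2.6 kb. If it does, or if a control shows those sizes, rule out carried-over products and active TelN before crediting the nuclease.

Choose the shorter run, and treat nuclease-dependent loss of the slow species, with linear DNA unharmed, as evidence of branching under either pattern.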